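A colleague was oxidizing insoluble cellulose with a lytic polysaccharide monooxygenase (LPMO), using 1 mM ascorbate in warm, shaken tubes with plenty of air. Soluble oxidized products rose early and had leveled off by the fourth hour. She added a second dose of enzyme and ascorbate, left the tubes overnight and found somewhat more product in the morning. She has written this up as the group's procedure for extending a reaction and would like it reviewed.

Curves like this can arise when the enzyme dies before its supplies run out, probably through oxidative self-damage. Even four aerated hours at 50–60 °C can leave enough reductant and cellulose for new enzyme to use. A second dose of ascorbate may then reduce the yield, probably by generating damaging hydrogen peroxide. Her overnight gain therefore does not show that the ascorbate helped.

The missing treatment is fresh copper-loaded enzyme by itself. She should divide a stalled suspension among five tubes, adding enzyme, ascorbate, both, cellulose with ascorbate, or nothing, at the starting doses. After about 20 hours, she should filter them, digest the filtrates with an endoglucanase and quantify oxidized dimers and trimers by chromatography. Each gain is the dilution-corrected concentration minus that of the untreated tube.

If enzyme restarts production and the enzyme-free additions do not, inactivation caused the stall. Ascorbate belongs in her procedure only if the combination outperforms enzyme alone. The evidence comes from few enzymes, and the penalty varies, so this needs checking for each LPMO the group uses.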